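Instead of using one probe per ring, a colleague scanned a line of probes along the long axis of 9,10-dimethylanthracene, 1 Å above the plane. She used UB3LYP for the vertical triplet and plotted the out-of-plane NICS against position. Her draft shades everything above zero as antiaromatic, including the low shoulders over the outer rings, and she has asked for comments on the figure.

Every point in such a scan comes from the same computed magnetic response, so extra probes share its bias. UB3LYP makes small acene triplets roughly 10–30 ppm too positive above ring centers relative to full π-space CASSCF, even without appreciable spin contamination. The shoulders may therefore mark nonaromatic rings. She should recompute the ring-center points with CASSCF(14,14)-GIAO or, failing that, overlay a UHF scan at identical geometry and basis, since UHF tends to err downward. Shading belongs where both curves are clearly positive. Modest values straddling zero indicate a probably nonaromatic ring.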